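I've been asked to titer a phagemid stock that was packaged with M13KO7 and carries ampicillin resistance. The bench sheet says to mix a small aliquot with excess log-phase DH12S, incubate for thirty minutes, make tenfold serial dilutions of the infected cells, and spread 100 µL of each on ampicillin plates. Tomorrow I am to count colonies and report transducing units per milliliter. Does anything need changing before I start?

Diluting infected cells makes me pause. When DH12S is meant to produce phagemid ssDNA overnight, dilution after adding M13KO7 can wipe out the harvest. Labs disagree about that effect, so for a production run I would first compare small diluted and undiluted cultures.

Here, though, I'm counting resistant colonies. Each infected cell only has to keep its phagemid and grow, and it need not release a single particle. I'll dilute and plate as written, then multiply colonies by the dilution factor and total infection volume, and divide by the volumes plated and of stock added.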